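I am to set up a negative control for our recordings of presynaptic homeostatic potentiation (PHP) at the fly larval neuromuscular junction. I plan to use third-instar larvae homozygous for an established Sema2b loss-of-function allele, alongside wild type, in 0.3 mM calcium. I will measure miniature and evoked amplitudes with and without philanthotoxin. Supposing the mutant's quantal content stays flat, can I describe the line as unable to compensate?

A flat result at 0.3 mM would not settle this for an unfamiliar gene. Pi3K68D mutants, for instance, still induce PHP and express it fully at 1.5 mM, so a new hit needs retesting there with magnesium and recording method unchanged.

But my line is Sema2b, whose loss is already known to block PHP at both low and elevated calcium. The ordinary assay gives the right answer. I will stay at 0.3 mM, divide mean evoked by mean miniature amplitude, and report a block if treatment raises that ratio only in wild type.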